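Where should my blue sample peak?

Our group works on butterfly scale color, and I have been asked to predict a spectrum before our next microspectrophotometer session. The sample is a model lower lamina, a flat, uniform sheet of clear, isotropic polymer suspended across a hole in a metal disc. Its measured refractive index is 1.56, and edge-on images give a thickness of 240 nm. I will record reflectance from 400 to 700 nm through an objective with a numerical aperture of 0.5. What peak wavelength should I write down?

A hasty answer borrowed from butterfly work would put your peak 40–80 nm too far to the red. That allowance applies to real scale laminae, whose peaks and troughs tend to lie at longer wavelengths than sectioned thickness and an index of 1.56 predict, as though they were 20–25 nm thicker. Tilt and metal coating do not explain it, so it needs empirical calibration.

Your sample, however, is a flat, uniform, isotropic polymer of measured index. It has none of the suspected causes, which are sublayers, curvature and birefringent ridges. The ordinary calculation is the right one.

1. Confirm that 240 nm is the mean of several properly edge-on readings near the area you will illuminate, excluding any coating added for imaging.
2. Find the maxima from λ = 2nd·cosθ/(m + ½), where n is the index, d is thickness, θ is the angle inside the film and m is an integer. At normal incidence, m = 1 gives 2 × 1.56 × 240/1.5, or 499 nm. The other maxima are outside your range.
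3. Average over the illumination cone. A filled aperture of 0.5 shortens the wavelength by about 2.5%, giving 487 nm.
4. If you want the full curve, average over your thickness readings too. A small spread will barely move the peak.
5. Write down about 487 nm, with nothing added, and compare it with the spectrum of an uncoated area.

You should see one broad blue-green maximum. If it is far from that position, check the thickness, the reflectance standard and the wavelength calibration.

When you move on to actual scales, pair sections with spectra at several thicknesses and test any fitted offset on separate specimens. Laboratories have had mixed results with that shift, and your polymer sheet cannot tell you how large it will be in a scale.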